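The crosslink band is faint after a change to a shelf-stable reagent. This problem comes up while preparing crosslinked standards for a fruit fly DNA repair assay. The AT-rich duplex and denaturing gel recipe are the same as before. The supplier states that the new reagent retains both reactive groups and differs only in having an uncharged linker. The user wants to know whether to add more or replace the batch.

Band intensity depends on where a reagent binds as well as how reactive it is. A charged linker can attract it to AT-rich sites while excluding GC sites, so removing that charge may turn the order upside down. A new batch would not fix this, and a higher dose could disguise it.

First, try both reagents on GC-substituted versions of your duplex. Keep one site in each, and make single and double changes at central, reacting and flanking positions. Use the same pH and an exposure that leaves each reagent's best substrate unsaturated. Divide the crosslinked signal by the sum of crosslinked and uncrosslinked signals, then rank duplexes for each reagent.

Strong bands on formerly poor substrates indicate changed preference. If all bands are weak, check the stock and conditions. Look for single-strand adducts and locate reacting bases using heat depurination, piperidine and fragment analysis, then confirm the intact product's mass.

Treat the reagents as interchangeable only if rankings and positions match. Reversal rests on limited evidence, so never diagnose it from one faint band.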